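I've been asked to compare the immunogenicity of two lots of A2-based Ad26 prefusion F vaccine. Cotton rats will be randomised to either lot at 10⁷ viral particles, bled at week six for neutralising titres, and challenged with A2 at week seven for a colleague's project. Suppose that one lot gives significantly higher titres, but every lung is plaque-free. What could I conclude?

Uniformly clean lungs make me think of a test that every responder passes. Such a test hides whatever happens when immunity falls short. It probably will occur here, because seroconversion nearly always protects against A2, even at a tenfold higher inoculum. If I needed breakthrough, I'd need a B strain and doses near the seroconversion threshold.

My comparison, though, rests on serum drawn a week before any virus is given. Nothing about the challenge can change what is already in those tubes, and the titres can differ however complete the protection is.

I could conclude that one lot induces more neutralising antibody at this dose. I'll keep the design, assay both sets of sera together, and report the ratio of geometric mean titres with its confidence interval.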